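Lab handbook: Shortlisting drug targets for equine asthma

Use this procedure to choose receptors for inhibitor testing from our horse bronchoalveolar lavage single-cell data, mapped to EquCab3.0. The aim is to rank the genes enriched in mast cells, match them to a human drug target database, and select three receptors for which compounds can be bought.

1. Locate the cluster expressing MS4A2 and FCER1A, since these identify mast cells.
2. Look for RET among its top 25 genes by log2 fold change. In at least one EquCab3.0 annotation, this label is a leading lavage mast cell marker and probably belongs to a tryptase. A database search by symbol would nevertheless return RET kinase inhibitors.
3. Look up RET, TPSAB1 and TPSB2 in the annotation that built the matrix, because it is unclear which releases carry the label.
4. Align the RET entry's protein with human tryptases NP_003285.2 and NP_077078.5. This step matters most, because a drug acts on the protein. A close match of about 275 residues with the His-Asp-Ser catalytic triad, counted in mast cells, should be treated as tryptase. A kinase of about 1,100 residues keeps its name.
5. Record a tryptase match as "tryptase (annotated as RET)" so that others can trace the counts. Correct its human mapping before querying the database, and strike RET kinase from the shortlist.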